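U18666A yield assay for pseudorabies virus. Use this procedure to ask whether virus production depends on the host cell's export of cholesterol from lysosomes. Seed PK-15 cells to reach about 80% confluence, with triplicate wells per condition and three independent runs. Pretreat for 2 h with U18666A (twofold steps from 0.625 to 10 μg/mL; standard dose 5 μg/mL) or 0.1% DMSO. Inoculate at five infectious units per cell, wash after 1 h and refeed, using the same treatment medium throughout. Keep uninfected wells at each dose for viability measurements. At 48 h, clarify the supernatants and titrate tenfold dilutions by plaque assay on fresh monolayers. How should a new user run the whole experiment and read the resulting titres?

Let's imagine that titres fall and viability looks fine, yet our interpretation is wrong. Could this amphiphile have damaged virions directly? Our standard dose is about 12 µM, well below typical detergent-like concentrations, so substantial inactivation is unlikely. Incubating cell-free virus with drug or DMSO for a matched time would check it. Carryover into the plaque assay should also be negligible at the dilutions we count.

Could we have hit another host process? That is more plausible, because micromolar U18666A also inhibits sterol synthesis, which viability measurements won't reveal. This limits how precisely we name the mechanism, without invalidating the yield measurement.

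So we run it as written, keeping DMSO at 0.1% throughout and harvesting all wells alike. We count wells with roughly 20 to 100 plaques, divide by the dilution and inoculum volume to get PFU/mL, and compare log titres with vehicle across the three runs. A dose-dependent fall at doses that preserve viability means less infectious virus is released, supporting a requirement for lysosomal cholesterol export. Filipin staining would confirm the block, and NPC1 depletion would strengthen the attribution. Because we treat throughout and sample only supernatant, we cannot say whether entry, assembly or release was affected.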